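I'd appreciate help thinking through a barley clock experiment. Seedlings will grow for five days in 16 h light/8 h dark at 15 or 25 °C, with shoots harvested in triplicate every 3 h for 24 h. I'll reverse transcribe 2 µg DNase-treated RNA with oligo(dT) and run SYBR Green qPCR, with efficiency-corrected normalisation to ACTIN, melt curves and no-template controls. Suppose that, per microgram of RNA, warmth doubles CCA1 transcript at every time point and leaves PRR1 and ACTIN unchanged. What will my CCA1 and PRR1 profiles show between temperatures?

SYBR Green reports double-stranded DNA, so each threshold cycle reflects the starting amount of whatever the primers amplify. With equal RNA input and comparable reverse transcription, doubling CCA1 transcript doubles its cDNA and brings the signal forward by about one cycle at near-perfect efficiency.

The reference could alter that result. ACTIN can vary with temperature or time of day, and a twofold rise in the warmth would erase the CCA1 difference while making PRR1 appear halved. Here, however, ACTIN is specified as unchanged per microgram of RNA, so the denominator is the same at both temperatures. Any daily variation shared by both treatments would affect the curves' shapes but cancel from their ratio at each time point.

Other DNA could also contribute fluorescence. Residual genomic DNA or primer dimers would matter most at the CCA1 trough, where a background equal to the true 15 °C signal would compress a twofold difference to 1.5-fold. DNase treatment makes that much genomic DNA unlikely, which a few reactions without reverse transcriptase would confirm, and the melt curves and no-template controls should expose dimers. Neither is likely to matter near the peak. If warmth had no effect on CCA1, these backgrounds would leave overlapping curves and would not plausibly create a doubling throughout the day.

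The CCA1 profile at 25 °C should therefore lie about twofold above the 15 °C profile at every time point, with the same shape and the same peak time, near dawn. On a linear axis its peak-to-trough difference doubles, while on a log2 axis it shifts upwards by one unit. The PRR1 profiles should overlap, peaking late in the day. Both temperatures should be expressed against one common calibrator, since scaling each curve to its own maximum would remove the CCA1 difference.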